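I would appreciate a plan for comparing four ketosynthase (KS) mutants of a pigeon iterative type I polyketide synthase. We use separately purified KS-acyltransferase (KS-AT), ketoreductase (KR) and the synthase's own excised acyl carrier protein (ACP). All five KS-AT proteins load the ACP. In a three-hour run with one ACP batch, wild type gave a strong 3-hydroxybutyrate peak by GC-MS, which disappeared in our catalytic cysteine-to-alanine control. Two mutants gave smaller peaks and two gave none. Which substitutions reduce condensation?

A hasty report would call two mutants dead and treat the other peak areas as rates, although one endpoint supports neither claim. Your assay is suitable, however, and needs only routine replication and timing.

The carrier becomes suspect when an excised ACP loads but has never yielded product with its separated KS. That can be a false negative, and free-standing *E. coli* holo-ACP is then a valuable parallel test. Your wild type already makes KS-dependent product with this very ACP batch. Keep the native carrier and proceed as follows.

1. Prepare each KS-AT independently at least twice, checking concentration and aggregation. Use one stock of holo-ACP and one of KR throughout.
2. Combine 100 µM holo-ACP, 5 µM KS-AT, 5 µM KR, 50 µM acetyl-CoA, 50 µM malonyl-CoA and 4 mM NADPH in 50 mM phosphate at pH 7.5, containing 1 mM DTT and 10% glycerol.
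3. Run triplicate 50 µL reactions at room temperature for several times up to three hours. Include wild type, your cysteine mutant and a no-KS blank in each session.
4. Bring each sample to 0.35 M KOH and heat at 65 °C for 20 minutes. Add an internal standard, acidify, extract into ethyl acetate, dry and silylate.
5. Quantify 3-hydroxybutyrate against a calibration curve and determine the detection limit.
6. Compare slopes over the interval in which product rises linearly. Confirm that doubling KR leaves the wild-type slope unchanged.

A reproducibly lower slope means that the substitution impairs condensation in this assay. Report persistent blanks as below the detection limit, and measure KS priming if you want to locate the defect. These values describe one extension by separated domains, so do not present them as rates for the complete synthase.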